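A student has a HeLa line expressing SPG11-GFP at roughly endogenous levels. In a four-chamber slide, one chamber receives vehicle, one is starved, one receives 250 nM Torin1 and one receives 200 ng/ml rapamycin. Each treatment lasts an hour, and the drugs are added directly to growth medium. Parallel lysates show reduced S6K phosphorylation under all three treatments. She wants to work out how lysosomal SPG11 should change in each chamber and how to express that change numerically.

The drugs were added with nutrients still present, so the three matching blots conceal two different lysosomal surfaces.

Start with what produces a punctum. SPG11 appears as a spot when enough AP-5/SPG11/SPG15 gathers on a lysosome, which requires Rags and PI3P. The Rags also recruit mTORC1, so write out three expectations separately.

| Condition | Kinase | Expected RagA state | mTORC1 location |
|---|---|---|---|
| Vehicle | Active | GTP | Lysosomal |
| Starvation | Inactive | GDP | Released |
| Either drug | Inhibited | GTP | Trapped on lysosomes |

If activity alone governed recruitment, the drugs would match starvation. If Rag state alone did, they would match vehicle. If resident mTORC1 excludes the complex, they should fall below vehicle. The last is the direction HeLa cells take within an hour, so predict starvation > vehicle > inhibitors.

The measurement follows from this. Because location separates the conditions, stain every chamber for mTOR and LAMP1, and verify dispersal with starvation and retention with drugs.

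Because the predicted loss starts from a dim baseline, amplify GFP with an antibody as needed. Find the floor on an extra slide with RagC knockdown or an hour of 100 nM wortmannin.

Because displaced protein stays in the cell, brightness cannot report recruitment. Count spots at one fixed threshold, and keep spotless cells, which may be the strongest responders. For each replicate, calculate R = mean treated puncta per cell / mean vehicle puncta per cell. Expect R above 1 for starvation and below 1 for the drugs. No precise value is established.

Finally, exclusion implies that removing lysosomal mTORC1 by RAPTOR knockdown should abolish the drug effect. She would need to test this, since the model is incomplete. Knockdown alone gives no obvious SPG15 gain, GDP-locked RagC brings both complexes to the same organelles, and direct binding to Rags has not been shown. Other cells, times and partners need their own checks.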